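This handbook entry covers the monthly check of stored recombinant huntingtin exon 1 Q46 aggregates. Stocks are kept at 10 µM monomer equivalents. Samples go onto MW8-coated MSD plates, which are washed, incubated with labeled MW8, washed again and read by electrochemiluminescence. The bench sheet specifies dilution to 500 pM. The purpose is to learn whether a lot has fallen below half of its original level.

1. Confirm the format. High dilution loses the signal in unwashed MW8/MW8 TR-FRET, which needs roughly 40 nM aggregate. These plates are washed and detect down to about 20 pM, so that concern does not apply.
2. Resuspend the stock and dilute it serially 20,000-fold to 500 pM, as written. A halved sample still sits about ten times above the limit, and unaggregated protein should contribute little below 1 nM.
3. Run the usual standards and blanks, because limits vary between setups. Interpolate each sample and compare it with the lot's original value.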